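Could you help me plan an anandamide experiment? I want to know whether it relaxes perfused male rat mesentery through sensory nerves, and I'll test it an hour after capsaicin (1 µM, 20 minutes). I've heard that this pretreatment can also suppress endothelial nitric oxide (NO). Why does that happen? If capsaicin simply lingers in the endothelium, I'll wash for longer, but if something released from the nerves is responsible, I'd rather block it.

The loss requires calcitonin gene-related peptide (CGRP) from sensory nerves, which opens endothelial pannexin-1 channels. Acetylcholine-evoked NO is reduced 15 minutes after treatment and nearly absent at 60, and nobody has established whether it returns later. Choose the blocker.

1. Perfuse 300 nM CGRP(8–37) from 15 minutes before capsaicin until capsaicin ends. Run time-matched vehicle beds alongside.

2. Verify desensitization and antagonist washout, for example by showing in parallel beds that a capsaicin challenge no longer dilates but applied CGRP does. Leftover antagonist could itself reduce the anandamide response.

3. Measure the NO component at the time you would give anandamide. Ordinary acetylcholine relaxation won't serve, since a prostanoid replaces missing NO by one hour. Perfuse 10 µM indomethacin for 15 minutes and maintain it. Contract with 70 mM KCl, replacing equimolar sodium, to remove hyperpolarization-dependent relaxation. Give 100 nM acetylcholine for one minute and express the response as a percentage of the pressure rise. If it matches vehicle, go on to anandamide.

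4. If it is smaller, give the NO donor SNAP at 300 nM for two minutes. Poor relaxation calls for troubleshooting the muscle or preparation. Normal relaxation indicates an endothelial deficit.

5. With a deficit, first try anandamide in phenylephrine-contracted beds with indomethacin plus 100 µM nitro-L-arginine (at least 45 minutes). At matched tone, subtract relaxation after capsaicin from relaxation after vehicle. Although this subtraction is unvalidated, a remaining difference supports a neural component. No difference leaves open nerves acting through NO.

6. Confirm without capsaicin. Giving 300 nM CGRP(8–37) with anandamide tests CGRP receptor involvement, including any direct action there. To test the nerves themselves, apply 10% phenol in ethanol to the superior mesenteric artery of anesthetized rats for 20 minutes, which also damages sympathetic fibers. Compare with saline shams seven days later.

Attribute the relaxation to sensory nerves when the protected beds and the independent tests agree.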